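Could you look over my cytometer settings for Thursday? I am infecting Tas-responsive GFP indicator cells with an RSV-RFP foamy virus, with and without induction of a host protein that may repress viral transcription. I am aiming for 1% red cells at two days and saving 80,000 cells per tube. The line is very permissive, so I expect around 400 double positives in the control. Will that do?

Raise the control to 400,000 cells. Your estimate assumes half the red cells activate GFP, but expect about a tenth, because RSV-driven RFP also reveals silent or defective genomes. Near-complete overlap belongs to Tas-linked markers, which miss those cells.

Evidence for that tenth is limited, so pilot each condition, then collect 400/(red fraction × green share among red cells). If repression leaves a 1% share, you need four million cells, or more if red cells also decline. Report share alongside RFP titer, since with your marker the titer alone would understate repression.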